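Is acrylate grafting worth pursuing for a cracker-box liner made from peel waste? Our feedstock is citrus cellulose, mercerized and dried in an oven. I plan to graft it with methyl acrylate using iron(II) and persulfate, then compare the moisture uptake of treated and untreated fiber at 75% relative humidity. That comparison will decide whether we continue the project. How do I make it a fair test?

Stir the dried fiber in water for 24 h before you graft it. For your material reacted at 55 °C, that is the difference between adding about 2% to its mass and adding over 80%. Skip it, and you could abandon the project over a sample that carries hardly any polymer.

Weigh out 0.5 g of dry fiber and give it that day in 100 mL of water, stirring slowly at room temperature. Measure the water properly, because grafting drops steeply at either 50 or 125 mL.

Without draining it, warm the suspension to 40 °C. Add ferrous ammonium sulfate and potassium persulfate at a 1:1 molar ratio and stir for 10–15 min. You will have to find the dose by trial, and a few millimolar of each is a reasonable guess.

Working in a hood, add distilled methyl acrylate slowly to 0.24 mol/L. React at 55 °C for 120 min, in air with a condenser fitted. Soaking will not rescue a run at 45 °C, a one-hour run or one with half the persulfate, all of which give around 10% gain or less.

Wash with water, remove homopolymer by 72 h of Soxhlet extraction with acetone, and dry to constant weight. Divide the increase in mass by the starting mass to get the gain.

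People tend to answer weak grafting with nitrogen or less iron. For soaked fiber in this procedure, nitrogen and degassed water are wasted effort, and taking the iron down to half or below costs you graft. That tolerance of air may not carry over to an open beaker or undistilled monomer.

Finally, weigh dry portions of grafted fiber and of a control processed without monomer. Hold both at 75% humidity until their weights settle, and compare water uptake per gram of dry sample. Base the liner decision on that comparison, using a soaked batch whose mass gain you have confirmed.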